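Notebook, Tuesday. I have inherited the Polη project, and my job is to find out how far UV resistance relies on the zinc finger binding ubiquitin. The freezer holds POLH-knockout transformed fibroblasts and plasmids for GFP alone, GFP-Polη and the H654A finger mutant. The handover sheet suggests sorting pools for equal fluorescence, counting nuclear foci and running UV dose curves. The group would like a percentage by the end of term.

What would poor survival with H654A tell me? A damaged finger can be worse than an absent one, with little protein accumulating on chromatin. Equal fluorescence would hide that, and I would blame everything on ubiquitin.

So above all I need residues 1–511 with a C-terminal nuclear localization signal. That drops PIP2 too, making a full-length PIP2 mutant its proper partner.

I can't rely on foci, since PIP2 mutants rescue without them. I'll detergent-extract each pool, with and without UV, release chromatin with micrococcal nuclease, and blot total, soluble, chromatin and insoluble material.

Could PCNA binding cover for the missing finger? I'll compare the full-length triple PIP mutant with the truncation mutated in PIP1 and PIP3. Weaker rescue by the short one would suggest so.

Using doses that leave 37% survival, I'll score each loss as (wild type − construct)/(wild type − GFP). If H654A is scarce on chromatin and trails the truncation, my percentage comes from truncation loss minus PIP2 loss. I must call it approximate, because RAD18, REV1 and regulatory sites go too.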